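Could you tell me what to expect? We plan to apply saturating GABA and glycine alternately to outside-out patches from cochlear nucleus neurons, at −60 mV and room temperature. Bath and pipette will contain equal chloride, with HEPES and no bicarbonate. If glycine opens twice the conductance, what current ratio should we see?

Comparing two responses at a single setting can shortchange one if that setting suits them unequally. A solvent chosen for iridium photocatalysts, for instance, makes a rival catalyst look poor by hastening its breakdown.

Here, such a bias would need different reversal potentials. In whole cells, GABA-A and glycine synaptic currents can reverse 10–15 mV apart, hiding whichever reverses near the holding voltage. Labs disagree about this, so it needs checking in that configuration.

Your patches, however, have no dendrites, and face the same permeant anion at the same concentration on both sides. Both currents will reverse near 0 mV and share a driving force. Expect about twice as much current with glycine, and compare amplitudes at −60 mV as planned.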